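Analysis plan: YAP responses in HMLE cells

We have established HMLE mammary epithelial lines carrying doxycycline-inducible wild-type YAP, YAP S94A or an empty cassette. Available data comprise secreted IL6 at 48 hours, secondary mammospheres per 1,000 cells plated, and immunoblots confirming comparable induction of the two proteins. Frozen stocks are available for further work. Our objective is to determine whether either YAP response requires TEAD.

The primary comparison will cross empty cassette and wild-type YAP with control shRNA or shRNA against all expressed TEADs. SRF knockdown will form an additional arm. S94A data will support claims about the mutated region only, since this substitution also reduces SRF association and can abolish responses that TEAD depletion amplifies. The SRF mechanism has little independent confirmation and will be treated as a hypothesis.

TEAD knockdown will count as informative only if cultures stay healthy and both CYR61 and ANKRD1 decrease. CTGF is excluded because both factors regulate it.

For each endpoint separately, we will report raw group means to reveal baseline changes, together with this ratio:

R = (YAP − empty, under knockdown) / (YAP − empty, under control shRNA).

R close to zero will support a requirement. R close to or exceeding one will count against it, without excluding a role for residual TEAD. Intermediate values will be reported as partial dependence or incomplete depletion. We will check that any change is specific by restoring shRNA-resistant TEAD.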